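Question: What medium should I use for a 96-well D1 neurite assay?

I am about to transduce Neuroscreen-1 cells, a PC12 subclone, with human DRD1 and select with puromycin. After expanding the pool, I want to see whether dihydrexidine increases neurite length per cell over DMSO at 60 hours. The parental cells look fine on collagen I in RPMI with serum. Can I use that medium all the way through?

Best answer: You need two additives, used in turn. With D1 on board, these cells grow neurites unaided, apparently responding to dopamine they secrete. Puromycin selection won't cure that, and the background could bury your signal.

Include 10 µM haloperidol from transduction through plating to block the receptor. Wash well the following day, then switch to 10 µM reserpine, which depletes their dopamine while leaving D1 available. Leave it in both DMSO and dihydrexidine wells for all 60 hours, and report dihydrexidine minus DMSO. Pilot both doses, as they rest on a single line.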